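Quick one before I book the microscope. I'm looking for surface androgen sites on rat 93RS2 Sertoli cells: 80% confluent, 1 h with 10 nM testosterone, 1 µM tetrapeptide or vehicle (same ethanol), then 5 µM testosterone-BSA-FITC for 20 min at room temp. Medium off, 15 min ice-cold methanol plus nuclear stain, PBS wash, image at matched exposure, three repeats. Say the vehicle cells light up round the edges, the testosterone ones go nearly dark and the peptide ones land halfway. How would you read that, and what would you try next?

Coupling testosterone to BSA keeps it from diffusing through the membrane, so a short incubation on live cells at room temperature mostly labels what it can reach from outside. A ligand added first lowers the signal if it occupies those sites or causes their removal from the surface.

Albumin and fluorescein can both stick to cells, so I did wonder whether the rim could come from the carrier or tag. But those are identical in every well, and 10 nM free testosterone has no plausible way to block general protein stickiness. If that were the main source, the testosterone wells would stay bright. Since they go nearly dark, it can account for little more than the faint signal left over.

I'd read your result as testosterone-sensitive binding sites at the cell surface, with the peptide reducing probe binding by roughly half at 1 µM. That fits the peptide acting at the same sites, less effectively than testosterone, since a hundred times the concentration gives a smaller effect. One dose won't give you an affinity, and halfway could mean either partial occupancy or the most the peptide can do.

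Next I'd run a peptide series, say 10 nM to 30 µM if solubility allows, alongside testosterone from about 0.1 to 100 nM. Keep the probe, ethanol and timing fixed, and include a scrambled peptide to see whether the sequence matters. Pick fields in the nuclear channel, measure background-subtracted rim intensity per cell, and use the three independent repeats as your n. If the peptide curve reaches the testosterone floor, that fits a weaker ligand for the same sites. If it levels off halfway, I'd think about a subset of sites or an allosteric effect. After that, a phospho-ERK or phospho-CREB blot with peptide, testosterone and both would tell you whether it mimics or blocks the hormone.

Go ahead and book the microscope.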